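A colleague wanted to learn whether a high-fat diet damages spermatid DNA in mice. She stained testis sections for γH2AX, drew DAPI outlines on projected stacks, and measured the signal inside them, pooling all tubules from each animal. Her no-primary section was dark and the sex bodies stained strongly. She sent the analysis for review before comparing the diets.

The analysis first needs an acrosome co-stain. Anti-γH2AX may cross-react with that structure, and her projections superimpose it on chromatin. The dark control lacks the very antibody in question, while sex bodies demonstrate only on-target binding. Support for the cross-reaction is slight, and other labs find no such signal in round spermatids, so she should check before excluding anything.

She should stain normal testis with γH2AX, DAPI and peanut agglutinin, rule out bleed-through, and survey individual confocal planes. Stage VIII round spermatids and elongating heads at stages X–XI deserve particular attention. If γH2AX follows the acrosome at a given stage, she should subtract an acrosome mask, expanded by measured blur, from the nucleus. Otherwise, the whole nucleus remains the scoring region.

Pooling also needs to go. Steps 9–12 normally carry real γH2AX, so unequal sampling could create or hide a diet effect. She should compare like steps per animal, see whether masking and a wider margin change the answer, and support any remaining effect with a different γH2AX antibody and a direct break assay.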